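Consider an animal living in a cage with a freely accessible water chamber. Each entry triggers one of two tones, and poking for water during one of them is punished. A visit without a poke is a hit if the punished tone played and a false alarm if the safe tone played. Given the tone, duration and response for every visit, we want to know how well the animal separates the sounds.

Suppose a fraction u of entries involve no intention to drink. These always look like withholding, so the true hit and false-alarm rates become u + (1 − u)H and u + (1 − u)F. Both approach one, shrinking d′, the difference between their normal quantiles. With u = 0.2, an unbiased d′ of 1 becomes about 0.8, so thresholds rise.

To reduce u, find the brief, almost pokeless peak in safe-visit durations and exclude visits that short, using one cutoff for both tones, regardless of response. Because this can also remove real avoidance, report results both ways.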